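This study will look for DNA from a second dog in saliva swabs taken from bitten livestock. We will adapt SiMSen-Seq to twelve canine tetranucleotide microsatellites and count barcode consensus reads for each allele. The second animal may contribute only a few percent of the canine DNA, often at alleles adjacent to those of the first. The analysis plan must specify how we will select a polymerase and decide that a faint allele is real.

Enzyme and buffer will be selected together by measured stutter and microsatellite yield. Fidelity ratings will not decide the choice, since they describe wrong bases and stutter arises by slippage.

In human tetranucleotide SiMSen-Seq with direct transfer into a SuperFi II adapter PCR, the Phusion Hot Start II barcoding system gives about half the stutter of the SuperFi II system, and consensus leaves that ratio on average. A similar gap is a risk to check in our canine panel.

We will barcode replicate 1 ng portions of one genotyped dog's DNA with each candidate in its own buffer, beginning with Phusion. The adapter mix and transfer volume will stay fixed. For each locus, we will divide reads one repeat short by parent-allele reads, before and after consensus, excluding positions occupied by a true allele. We will also calculate the fraction of all reads assigned to target loci, since some products yield almost none in barcoding.

We will adopt the system with the least consensus stutter among those with adequate yield, recheck new lots, and call faint alleles only above locus-specific limits derived from single-dog controls.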